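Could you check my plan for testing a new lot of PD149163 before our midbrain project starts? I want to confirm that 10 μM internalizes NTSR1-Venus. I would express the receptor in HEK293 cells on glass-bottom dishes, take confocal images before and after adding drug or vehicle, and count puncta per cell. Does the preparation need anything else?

Your preparation is fine as it is. Extra care is needed in acute midbrain slices, where receptor puncta are present before stimulation and can pass for a drug effect. There, recovery in the antagonist SR48692 is worth trying. You are using HEK293 cells, in which agonist clearly internalizes NTSR1 without any pretreatment.

Grow the cells normally, take your starting images, add agonist or vehicle, and follow the same fields for an hour at fixed settings. If puncta increase clearly over vehicle, accept the lot as active.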